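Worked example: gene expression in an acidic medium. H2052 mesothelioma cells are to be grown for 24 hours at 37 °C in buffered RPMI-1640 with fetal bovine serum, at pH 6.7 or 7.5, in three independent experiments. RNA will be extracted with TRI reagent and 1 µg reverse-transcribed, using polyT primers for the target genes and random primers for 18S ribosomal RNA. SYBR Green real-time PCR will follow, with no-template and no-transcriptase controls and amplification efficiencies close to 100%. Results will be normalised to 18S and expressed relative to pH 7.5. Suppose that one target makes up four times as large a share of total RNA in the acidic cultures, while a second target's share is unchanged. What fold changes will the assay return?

Following the RNA through, TRI reagent should recover these transcripts and 18S similarly from both cultures, since its chemistry overwhelms any leftover medium. Taking 1 µg then removes differences in yield, so each target enters the reaction in proportion to its share of total RNA.

The step worth examining is the split priming. PolyT copies polyadenylated messages while random primers copy 18S, so the two have different conversion efficiencies. Those factors cancel when you divide by the pH 7.5 sample, unless acidity changes them. That would require, for example, tails becoming too short to prime on a large fraction of a target's molecules. PolyT needs only a short stretch, and nothing here suggests such a loss.

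You might also wonder whether acid reduces ribosome content. It could per cell, but ribosomal RNA makes up roughly 80% or more of total RNA, so 18S per microgram should barely move. You just need the usual dilution to keep its abundant cDNA in the measurable range.

You should get about 4-fold for the first target, a ΔΔCt near −2, and about 1-fold for the second, a ΔΔCt near zero. These describe abundance relative to total RNA, which needn't equal the change in copies per cell.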